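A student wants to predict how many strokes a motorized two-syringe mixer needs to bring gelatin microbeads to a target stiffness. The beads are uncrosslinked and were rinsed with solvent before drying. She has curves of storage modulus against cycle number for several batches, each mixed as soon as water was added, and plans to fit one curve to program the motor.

Start from how stiffness arises. A bead surface hydrates, and shear then sticks it to its neighbors. At f cycles per second, N cycles last N/f seconds. If surfaces need a time t to become sticky, a rough picture is:

useful cycles ≈ max(0, N − ft).

At one cycle per second, 100 cycles last under two minutes, so modest delays matter. Drying affects t, because high vacuum slows wetting even without heating. A pooled fit would therefore confuse drying history with the response to shear.

It follows that t should be made small before fitting. For immediate mixing, dry thin layers in air for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and omit any vacuum finish. Check that a 20 µL water droplet vanishes in about a second, although that time is not t itself. For vacuum-dried batches, let hydration finish first by allowing 60 minutes in water. Then collect new curves at fixed bead size and air content.

This picture is simplified, and the evidence comes from one gelatin. Test it by comparing rested and immediate mixes in triplicate.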